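A cell biologist would expect soft agar made with full serum to give every culture a fair start. However, a cancer line that has spent the previous few days in low serum may form almost no colonies there. The reason is unknown.

Tissue can behave similarly. Angiotensin II lowers lipoprotein lipase mRNA in cultured rat visceral fat collected six hours after lights-on, but not in fat collected at lights-on, probably because a relay protein is then scarce. In neither case do uniform test conditions cancel the sample's past.

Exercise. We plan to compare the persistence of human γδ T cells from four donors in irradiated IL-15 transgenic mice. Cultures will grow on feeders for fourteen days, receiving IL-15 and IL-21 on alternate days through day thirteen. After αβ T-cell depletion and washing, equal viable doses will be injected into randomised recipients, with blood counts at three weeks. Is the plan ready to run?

Solution. The injection is carefully standardised, but stimulation continues almost up to it, and an induced state can outlive its stimulus. The last feeds occupy the position of the serum history or collection hour, with the recipient as the assay.

Those examples only tell us where to look. The direction comes from NK cells, which after such expansion can cause donor-dependent weight loss in these hosts within 48 hours, probably through activation. If γδ cells do likewise, early removals could eliminate whole donors from the comparison.

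Run a pilot first. For NK cells, two to four final days without cytokines can prevent weight loss and IFN-γ release while apparently sparing engraftment. Split each γδ culture, washing one half and resting it for 48 hours at one million per mL in RPMI with 10% serum. Compare CD69, viability, daily mouse weights under humane endpoints, plasma IFN-γ and persistence. Adopt the rest if it improves tolerance and these cells survive it well.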